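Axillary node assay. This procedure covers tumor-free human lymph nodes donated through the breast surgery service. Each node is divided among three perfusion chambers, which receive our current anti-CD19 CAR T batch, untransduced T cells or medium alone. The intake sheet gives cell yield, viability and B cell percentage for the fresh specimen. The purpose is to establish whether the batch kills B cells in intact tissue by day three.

1. **Set four 3 mm cubes in 300 µL of 0.5% agarose, applied at 40 °C.** This step matters most, because the customary collagen sponges allow lymphocytes to wash out and give poorer survival.
2. Mount the solid gel between the adaptors in 10 mL of medium. Cycle 3 mL in and out at 1 mL/min with five-second rests, as unperfused gels seem to fare worse.
3. At 24 hours, add CFSE-labeled T cells equal to total tissue cells × B cell fraction, giving a 1:1 ratio.
4. Keep the cubes embedded. Despite the fine pores, enough CAR T cells arrive to reduce B cells measurably.
5. After another 48 hours, dissociate two cubes for B cell and Annexin V/DAPI staining. Compare with the untransduced chamber to isolate CAR-dependent killing.
6. Section the other two, since surface-bound cells inflate cytometry counts. Sparse entry is normal.
7. Check the medium-only chamber's viability against intake, and record the share of all recovered cells still in tissue. The method has little validation, so we track its performance locally.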